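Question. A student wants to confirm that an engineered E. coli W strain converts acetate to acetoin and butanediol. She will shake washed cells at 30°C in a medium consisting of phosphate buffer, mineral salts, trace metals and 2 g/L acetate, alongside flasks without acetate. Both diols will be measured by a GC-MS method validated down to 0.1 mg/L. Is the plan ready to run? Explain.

Model answer. So little substrate raises fears of an undetectable product, but her method would register even a 1% mass yield, about 20 mg/L, with ease.

The design judges an input by adding it, which misleads whenever the background already provides an equivalent. That happens when cultures on 5 g/L acetate are helped along with yeast extract. They grow, but can make nearly as much diol without the acetate, and subtraction cannot create the missing conversion. Such cultures call for defined medium with vitamins and about 0.9 g/L aspartate, preferably with a host lacking ldhA and adhE.

Masking of that kind requires a second feedstock, however, and her medium has none. Acetate is its only organic ingredient, and washing removes the preculture broth. At 2 g/L acetate, cells can also grow unsupplemented. She should run the plan as written, sum the two diols, and credit the excess over her control to acetate.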